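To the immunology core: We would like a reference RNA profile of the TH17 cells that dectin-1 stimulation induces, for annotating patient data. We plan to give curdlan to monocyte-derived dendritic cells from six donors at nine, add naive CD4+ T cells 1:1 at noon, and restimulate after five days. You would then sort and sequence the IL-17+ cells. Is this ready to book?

Thank you for the details. Your timetable brings in the responding cells while the cells instructing them are still reacting to their own stimulus. When an instruction develops in stages, an early responder can set its course on the first part alone, and a long incubation afterwards need not undo that.

Here the late part is probably active TGF-β, which restrains IFN-γ. Its release after dectin-1 stimulation depends on an integrin that appears at about 8 h, well after your T cells arrive. With 3 h of priming, expect roughly three quarters of IL-17+ cells to make IFN-γ too, against a fifth with 48 h. Your reference would label an IFN-γ-rich profile as the dectin-1 signature, and every patient annotation would inherit that label.

Because priming time can reverse the apparent phenotype, please run a flow cytometry pilot before booking. Prime cells from the same donors for 3 h and 48 h, with unstimulated controls. Give a duplicate 3 h co-culture active TGF-β1 at 20 ng/ml, which should bring co-producers down to about a fifth if the missing cytokine is responsible. Then send us cells from both priming times, and put the time in each profile's name.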